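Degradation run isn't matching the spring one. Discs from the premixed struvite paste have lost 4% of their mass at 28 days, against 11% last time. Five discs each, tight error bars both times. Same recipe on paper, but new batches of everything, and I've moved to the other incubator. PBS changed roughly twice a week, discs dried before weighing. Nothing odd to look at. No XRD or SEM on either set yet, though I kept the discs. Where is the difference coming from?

My first suspect is the incubator, if only the spring one ran on CO2. In vented containers, 5% CO2 pulls PBS below pH 7, where struvite dissolves considerably faster. Check both settings, then leave PBS in each overnight and read the pH immediately.

If the atmospheres match or your tubes were sealed, work through these:

- The new powder may differ in firing, fineness or Mg/P ratio, changing conversion and porosity. In glycerol pastes, finer powder can also favour the monohydrate, dittmarite, which might mask mass loss by taking up water to form struvite. Compare both disc sets and powders by XRD, check particle size, then refire or remill to match.
- The PBS may differ. Calcium and magnesium suppress dissolution or deposit new mineral, and smaller volumes or missed changes let it saturate. Check the labels, then fix the volume per disc and the change days.
- Drying may have differed. Struvite loses water and ammonia in even a modestly warm oven, which could have inflated the spring loss. Dry to constant mass at room temperature.
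- The spring discs may have held more glycerol and salt at first weighing. A gap that opens in the first few days points to this, and a standard prewash removes it.

If nothing stands out, run new discs in both incubators with one bottle of PBS for 14 days, adding any unsoaked spring discs. That separates material from conditions. Keep the two existing datasets separate, since tight error bars only show consistency within each run.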